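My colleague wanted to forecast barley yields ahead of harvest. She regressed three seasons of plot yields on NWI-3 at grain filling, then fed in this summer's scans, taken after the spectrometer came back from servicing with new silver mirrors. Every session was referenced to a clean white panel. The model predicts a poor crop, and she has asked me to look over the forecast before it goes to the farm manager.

The forecast should wait, because the model learned the old optics' scale. New mirrors can offset NWI-3 even with panel referencing, and that would bias every prediction.

She needs a unit that still has the old configuration, run simultaneously with hers over identical canopies, from lush to parched, with matched viewing geometry and processing. If old minus new is steady across that range, she should add its mean to this summer's indices. If it trends, she should fit a Deming line. After checking on separate plots, she can forecast again, including the calibration error. Without that overlap, the predicted decline could be instrumental.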